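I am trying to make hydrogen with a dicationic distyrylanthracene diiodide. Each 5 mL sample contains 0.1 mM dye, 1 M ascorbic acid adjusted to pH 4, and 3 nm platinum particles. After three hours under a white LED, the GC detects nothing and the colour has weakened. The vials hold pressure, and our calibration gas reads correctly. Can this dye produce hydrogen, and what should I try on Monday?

It may well work once it is assembled. Excess ascorbate can dissolve this dye, probably by replacing its counterions, leaving flexible molecules that bleach without making hydrogen. The dye's own iodide is too scarce to prevent this.

Begin by titrating sodium iodide into the dye in your ascorbate solution. Locate the plateau in fluorescence quantum yield and look for particles under a microscope. Chloride or nitrate would be much less effective.

Unless the titration indicates otherwise, combine the dye and donor with about 8 µM platinum, then add 125 µL of 1 M sodium iodide per 5 mL final volume. Platinum remains usable at this iodide level. Mix quickly and do not anneal, as that can make the particles around ten times less active. Purge with nitrogen and stir under white light at 100 mW/cm².

These figures have limited replication, so run repeats alongside vials given water instead of salt. Finally, filter a reacted sample and test both fractions, keeping iodide in the resuspension medium. The solid should carry the activity.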